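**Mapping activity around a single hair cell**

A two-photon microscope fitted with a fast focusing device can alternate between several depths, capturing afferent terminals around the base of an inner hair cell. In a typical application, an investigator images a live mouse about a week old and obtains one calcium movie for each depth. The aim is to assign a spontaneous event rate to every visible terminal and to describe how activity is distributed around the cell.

The most consequential decision is how the indicator reaches the neurons. A terminal emits few photons, and sharing scan time among planes reduces the number collected. Use inherited labelling, provided by Snap25-GCaMP6s or by NeuroD1-Cre with Cre-dependent GCaMP6f.

Injecting newborns with AAV9-syn-jGCaMP8f appears to be an upgrade, yet detected rates can be about an order of magnitude lower, even at high titre. The probable reason is that scant expression leaves small transients buried in noise. Active terminals are then mapped as silent. Restricting analysis to labelled terminals does not repair this, and immunostaining cannot show that they were bright enough in life.

Expose the apex without breaching the membranes of the cochlear duct, because damage exaggerates the supporting-cell waves that synchronise hair cells. Choose planes covering both the more active pillar face and the quieter modiolar face. Acquire for no less than five minutes, revisiting each plane quickly enough to resolve 200 ms events.

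Substitute frames blurred by respiration to retain the time base, register lateral movement, and bridge the affected samples by interpolation. Segment each plane's average image by top-hat filtering followed by Voronoi-Otsu labelling, counting terminals that span planes only once. Allocate terminals to the nearest hair cell, letting trace correlation settle ties.

With F0 as baseline fluorescence, compute ΔF/F0 = (F − F0)/F0. An event must exceed twice the trace's standard deviation and have a half-maximum width above 200 ms. A terminal's rate is its count divided by duration. For whole-cell rates, pool terminals and treat peaks within one second as one event. State the active fraction of visible terminals together with the observation time.

Finally, assess sensitivity. A single plane should show around four terminals and one to two pooled transients per minute per hair cell. Much lower rates call for plots against brightness and noise. Transients are not individual spikes, and transgenics may also undercount. The case against viral labelling rests on sparse evidence, so other vectors deserve a direct comparison with a transgenic reference.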